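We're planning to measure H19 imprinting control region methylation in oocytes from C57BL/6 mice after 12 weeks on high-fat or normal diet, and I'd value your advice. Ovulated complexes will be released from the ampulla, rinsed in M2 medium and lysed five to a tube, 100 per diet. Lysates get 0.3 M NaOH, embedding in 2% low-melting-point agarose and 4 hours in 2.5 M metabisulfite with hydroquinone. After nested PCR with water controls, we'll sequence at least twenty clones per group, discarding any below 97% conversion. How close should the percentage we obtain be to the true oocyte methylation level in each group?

The percentage will describe whatever DNA enters the tube, so the first consideration is what an ovulated complex contains. Each oocyte is surrounded by roughly a thousand or more cumulus cells, held in a hyaluronan matrix that rinsing in M2 does not remove. With no denuding step, five complexes supply at most about twenty oocyte copies of the locus, including polar bodies, against roughly ten thousand somatic copies.

The two sources differ sharply. The H19 control region is paternally methylated, so it should be almost unmethylated in oocytes and about 50% methylated in cumulus cells. Even a 10% somatic share would add about five percentage points, and here that share would exceed 99%. Water controls cannot reveal this, and the conversion filter will pass cumulus DNA because it converts normally.

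Nor does the error cancel between diets. Cancellation would require the oocyte signal to survive on top of a shared background, but here it is diluted several hundredfold. Even a change from zero to complete oocyte methylation would move the result by less than one point. Meanwhile, twenty clones drawn from an equal mixture of methylated and unmethylated alleles carry a standard error of about eleven points, so an apparent diet effect could easily arise from sampling, or from changes in the cumulus itself.

The result will therefore be far from the oocyte value. Both groups should read around 50%, with clones split between heavily methylated and unmethylated patterns, against a true level probably near zero. The complexes should be treated with hyaluronidase, pipetted clean, washed through several drops and inspected individually, ideally with the zona removed to shed adherent cells. A maternally methylated region such as Snrpn, which should approach 100% in pure oocytes, provides a purity check. Because very few templates will then remain, clones should come from many independent PCRs.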